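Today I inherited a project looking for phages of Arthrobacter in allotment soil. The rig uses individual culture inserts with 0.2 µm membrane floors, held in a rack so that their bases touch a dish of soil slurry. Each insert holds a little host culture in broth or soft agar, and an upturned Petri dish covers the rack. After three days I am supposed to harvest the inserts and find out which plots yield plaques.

These inserts are effectively filter-plate wells, so I cannot count on the slurry to keep them full. Under that dish they could evaporate or drain, costing me broth titre and possibly all recovery from agar.

I will close each rim completely with adhesive PCR film, without pressing the membrane, then enclose the rig in a Parafilm-wrapped tray. Phages need no wicking to get in, and sealing need not stop enrichment on aerobes.

I have no validation for inserts, so I will first spike the slurry with a known phage and check amplification and final volumes.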